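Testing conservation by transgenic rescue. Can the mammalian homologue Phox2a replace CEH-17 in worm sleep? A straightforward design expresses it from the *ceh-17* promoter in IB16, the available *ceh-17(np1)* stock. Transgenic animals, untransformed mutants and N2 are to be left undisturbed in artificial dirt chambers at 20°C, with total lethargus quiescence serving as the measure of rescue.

Rescue requires a visible deficit, and IB16's genetic background conceals its shortfall in total quiescence. The stock also carries *fln-2(ot611)*, an unproven candidate for this effect. Genotype mutant and control for that allele, then test whether sleep bouts grow longer after longer motion bouts. They do in wild type, but not detectably in stock or outcrossed mutants. To expose the deficit in totals, backcross to wild type lacking *ot611*, keeping *np1* while eliminating *ot611*. Confirm the reduction alongside both parents, and introduce the transgene into the outcrossed line.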